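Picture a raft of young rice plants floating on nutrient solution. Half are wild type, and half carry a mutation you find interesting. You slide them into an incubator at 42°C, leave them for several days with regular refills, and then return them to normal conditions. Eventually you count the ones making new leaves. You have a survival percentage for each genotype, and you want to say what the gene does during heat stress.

Before you answer, ask what killed the plants. You probably excluded thirst because the roots were underwater. But roots supply water at a finite rate, and hot air can remove it faster. At 65% relative humidity, going from 28°C to 42°C more than doubles the air's drying power. After days of that, a shoot can die of dehydration. Nearly saturated air can therefore save seedlings, even though it suppresses evaporative cooling.

So give yourself four groups: each genotype at 65%, and each near 100%. Choose an exposure that avoids killing or sparing everything, allow ten days of recovery, and repeat for three independent runs. Now subtract wild-type survival from mutant survival at each humidity. Does the difference contract in humid air? Then part of your phenotype is probably water retention. Does some remain? Then look for another defense, such as quicker induction of heat shock proteins.

Confirm this with leaf water content and leaf temperature, because the evidence comes from a narrow genetic base. For short shocks, flowering plants or fields, cooling may matter more.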